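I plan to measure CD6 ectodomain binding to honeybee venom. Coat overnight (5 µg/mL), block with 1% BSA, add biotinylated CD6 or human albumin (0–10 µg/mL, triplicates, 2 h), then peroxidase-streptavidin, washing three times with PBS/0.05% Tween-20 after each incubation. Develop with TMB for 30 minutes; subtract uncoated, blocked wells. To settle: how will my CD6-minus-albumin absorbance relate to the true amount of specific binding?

This assay detects only biotinylated protein that stays on the plate through washing and the streptavidin incubation. Weak contacts generally dissociate within seconds to minutes, and once free protein is removed there is little rebinding.

Could loose sticking to venom still give a false positive? It would have to form at no more than roughly 0.1–0.2 µM CD6, survive six detergent washes and an intervening incubation, and clearly exceed the sticking of albumin. That is unlikely for a weak interaction. The uncoated wells remove binding to plastic and blocker, while albumin estimates background from adding a biotinylated protein to venom.

With comparable biotin labelling and TMB development in the linear range, CD6-minus-albumin absorbance should therefore be a reasonable relative measure of stable, CD6-selective binding. I expect real binding to rise with concentration above a low albumin curve, flattening if sites fill. The values will be in absorbance units, so I will report them as relative binding to whole venom without converting them to moles bound.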